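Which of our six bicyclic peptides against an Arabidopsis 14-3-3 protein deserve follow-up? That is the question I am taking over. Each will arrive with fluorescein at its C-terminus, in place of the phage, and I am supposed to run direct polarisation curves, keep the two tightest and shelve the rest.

The shelving bothers me, because those curves will describe conjugates. Fluorescein at the phage-fused end can make a strong binder seem a hundredfold weaker or worse. Whether that extends beyond the one E. coli PBP3 peptide known to do it is an open question, but I could be discarding our best hit. Surface plasmon resonance on unlabelled versions will give me a fairer ranking. Anything much tighter without dye stays, and any future tracer gets compared with the label at each end. I'll shelve only peptides that also bind poorly unlabelled.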